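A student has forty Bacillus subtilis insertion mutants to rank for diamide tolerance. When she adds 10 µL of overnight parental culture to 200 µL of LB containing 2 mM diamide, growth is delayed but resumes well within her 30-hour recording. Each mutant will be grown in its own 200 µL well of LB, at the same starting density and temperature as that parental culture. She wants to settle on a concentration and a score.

Diamide reacts away with thiols, so the lag plausibly reflects the amount supplied divided by the population's clearance rate. Isolated cells on agar face continual resupply, which would explain why plates can need roughly tenfold less. Here, calibration and measurement both use liquid at equal volume and density, so the dose carries over. Use 2 mM.

With those conditions fixed, differences in delay should reflect the strains. Record time to OD600 0.5, including at least three parental wells. Shortlist mutants more than one standard deviation faster than the parental mean, and rank them by mutant time divided by parental time.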